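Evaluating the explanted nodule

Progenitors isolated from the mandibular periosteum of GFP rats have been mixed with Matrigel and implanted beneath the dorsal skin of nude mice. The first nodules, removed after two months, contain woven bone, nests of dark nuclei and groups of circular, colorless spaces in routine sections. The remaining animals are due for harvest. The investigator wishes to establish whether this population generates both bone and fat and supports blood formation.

Begin with the colorless spaces, since they carry the whole claim of fat formation. Routine sections cannot reliably separate adipocytes from retained gel, and accepting them on shape may credit the cells with a lineage they never produced.

At harvest, set aside a portion for cryosectioning and Oil Red O. Embed another in paraffin for perilipin staining. Carry host fat through both protocols to show that they work. Accept adipocytes where perilipin encircles the spaces and lipid is demonstrable. Where neither is found, describe non-adipocytic vacuoles. Residual Matrigel is their likely but unproven source, and because some ossicles do develop fat, each graft system needs testing.

Examine the nests next, as an inflammatory reaction is also densely cellular. Using host marrow as a reference, identify blood-filled sinusoids, megakaryocytes and maturing blood lineages. Hematopoietic progenitors detected in freshly dissociated grafts strengthen the description "marrow-like."

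Finally, pair GFP with osteopontin or perilipin, and identify host blood cells with mouse-specific CD45. Attribute a tissue to the implanted population only when both identity and donor origin are established.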